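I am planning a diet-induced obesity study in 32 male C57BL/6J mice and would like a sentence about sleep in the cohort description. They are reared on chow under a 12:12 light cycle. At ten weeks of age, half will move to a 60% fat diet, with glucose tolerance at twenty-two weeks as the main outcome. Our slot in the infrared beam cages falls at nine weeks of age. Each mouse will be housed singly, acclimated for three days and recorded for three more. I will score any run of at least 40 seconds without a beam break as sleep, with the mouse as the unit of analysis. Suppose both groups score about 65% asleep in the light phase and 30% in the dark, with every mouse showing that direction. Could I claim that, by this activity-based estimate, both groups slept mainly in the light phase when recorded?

Beam cages measure movement, so a mouse that is resting awake, or grooming between beams, can be scored as asleep. The 40-second rule excludes brief pauses, and sustained immobility is a reasonable proxy for sleep in mice, but the percentages may still run somewhat high. Could that error create your pattern? The gap between 65% and 30% amounts to more than four hours per twelve-hour phase. You would need that much extra misclassified waking in the light to erase it, which is implausible in a nocturnal animal. Your wording also already identifies the estimate as activity-based.

Moving to a new cage and living alone can disturb sleep. Three days of acclimation should reduce the initial disruption, and three recorded days keep one odd night from dominating. Any lingering effect is covered by saying "when recorded." With the mouse as your unit and every animal showing the same direction, neither repeated measurements nor a few extreme sleepers can be producing the result.

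A high-fat diet can alter daily activity and sleep, and heavier mice may spend more waking time motionless. However, you record at nine weeks and change the diet at ten, so all 32 animals are still on chow. The diet cannot affect these measurements. They describe the two groups at baseline, which suits a cohort description, and you are claiming nothing about sleep at the glucose test thirteen weeks later.

Finally, the phases are equally long, so the percentages translate directly into about 7.8 hours of estimated sleep in the light and 3.6 in the dark. Roughly two thirds of the total falls in the light, which justifies "mainly."

Yes, you can make that claim with confidence, and I would add nothing to the experiment. You could write, "At nine weeks of age, before the diet change, both groups slept mainly in the light phase, as estimated from beam-break inactivity (about 65% of the light phase and 30% of the dark phase)."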